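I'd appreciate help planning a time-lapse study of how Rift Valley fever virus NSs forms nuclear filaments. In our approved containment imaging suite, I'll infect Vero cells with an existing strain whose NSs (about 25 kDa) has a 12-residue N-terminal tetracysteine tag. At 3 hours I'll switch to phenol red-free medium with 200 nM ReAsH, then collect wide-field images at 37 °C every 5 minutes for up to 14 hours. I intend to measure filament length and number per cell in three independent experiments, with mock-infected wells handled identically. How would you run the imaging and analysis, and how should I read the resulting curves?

I start with what glows: ReAsH bound to tetracysteine, plus weaker binding to cellular thiols. Without filaments, I would expect diffuse background and some puncta, as in mock wells. Long, growing nuclear threads would be hard to mimic, although background could hide their earliest precursors.

Could the tag or dye change assembly? Extra cysteines could matter, but twelve residues is a small addition, and ReAsH normally binds all four cysteines within one tag. I expect little distortion, and a few fixed time points stained for NSs, against untagged infections, would confirm that.

Repeated illumination could also bleach dye or stress cells over roughly 170 frames, so I would minimise exposure and compare with fields imaged only at the end.

I would go ahead, using autofocus and shallow z-stacks, then deconvolve, track nuclei and skeletonise filaments with a fixed threshold informed by the mocks. I would plot number, individual length and total length per nucleus, aligned both to infection and to first appearance, ending tracks when cells round up. Rising number reflects newly detectable assemblies, and rising length reflects growth. Falling number with preserved total length suggests end joining, while falling number with brighter filaments suggests bundling. The initial lag includes both NSs synthesis and growth to detectability.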